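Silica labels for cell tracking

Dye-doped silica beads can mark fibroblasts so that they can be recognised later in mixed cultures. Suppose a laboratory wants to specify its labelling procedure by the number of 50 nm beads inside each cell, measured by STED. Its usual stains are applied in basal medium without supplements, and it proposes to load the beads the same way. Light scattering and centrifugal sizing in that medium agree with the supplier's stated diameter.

Load the beads in complete medium if they are to be counted. Without serum proteins, silica can build up on membranes in lumps a micrometre or more across, however good the bulk sizing looks. No excitation setting then works: the lumps saturate the photodiodes, or the lone beads disappear. Watershed cannot divide a lump that has no internal dark boundaries.

Prepare a fresh suspension with 10% fetal bovine serum at about 11 µg/mL, which gives roughly 9 × 10¹⁰ beads/mL at this diameter. Incubate for five hours under normal culture conditions, rinse twice, and fix.

The deciding test is an image of the labelled fibroblasts themselves, especially as these starting conditions come from lung epithelial cells and may not transfer. Accept the preparation when it shows separate spots without bright surface masses, and otherwise try fewer beads. Then deconvolve the stacks, apply Otsu thresholding and watershed, and retain objects wholly inside the cell. Write the specification as objects per cell after loading in serum, because closely spaced beads can share a spot.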